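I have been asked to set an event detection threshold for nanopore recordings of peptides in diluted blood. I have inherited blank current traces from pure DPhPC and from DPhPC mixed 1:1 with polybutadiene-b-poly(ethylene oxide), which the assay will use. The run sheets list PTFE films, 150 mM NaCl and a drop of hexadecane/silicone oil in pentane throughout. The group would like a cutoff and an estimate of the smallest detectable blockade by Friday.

My cutoff will only be as good as the blanks, so I first need to know whether those membranes were sealed. The run sheets give me pause. Hexadecane/silicone oil suits pure DPhPC, but this hybrid reportedly leaks with it and seals with hexadecane alone. Good lipid blanks cannot vouch for the hybrid ones.

A steady leak would inflate the apparent open-pore current and make fractional blockades look shallower. If it fluctuated, I could also set the cutoff too high and miss real events. Subtracting the mean baseline would leave those fluctuations behind.

Here is my order of work.

1. I will get a chamber and film with no silicone residue. Simply re-forming a membrane would leave the old oil at its rim.
2. I will put a drop of 4% v/v hexadecane in pentane on the aperture and wait about two minutes. The lipid controls get this too.
3. I will add buffer, then the blend at 5 mg/mL in pentane, lower and raise the level past the hole, and allow five to ten minutes for settling.
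4. I will check capacitance to rule out an oil plug, then calculate G = [I(V) − I(0)]/V from steady, pore-free currents. I want less than about 0.1 nS, or 10 pA at 100 mV.
5. I will compare both compositions with both oils, on several independent membranes each, because the evidence is only qualitative and covers one short copolymer. Extra conductance confined to hybrids with silicone oil would disqualify the inherited hybrid blanks.
6. I will add pores to sealed hybrids and measure their conductance afresh, since hybrids can favor a smaller oligomer.

Then I can record new blanks in diluted blood and derive the cutoff and smallest detectable blockade from their noise. At 25% blood, I should budget only about ten minutes per membrane.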